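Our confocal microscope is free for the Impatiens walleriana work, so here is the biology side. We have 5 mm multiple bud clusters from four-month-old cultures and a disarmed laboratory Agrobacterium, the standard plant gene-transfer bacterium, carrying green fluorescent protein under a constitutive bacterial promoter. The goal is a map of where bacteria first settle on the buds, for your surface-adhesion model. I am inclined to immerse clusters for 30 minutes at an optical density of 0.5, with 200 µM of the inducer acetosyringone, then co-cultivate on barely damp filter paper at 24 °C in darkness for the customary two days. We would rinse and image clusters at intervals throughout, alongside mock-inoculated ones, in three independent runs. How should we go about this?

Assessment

Green signal from the buds themselves could put false settlement sites on the map. Chlorophyll emits mainly in the far red, well away from GFP, but phenolics in cut or ageing tissue can glow green. That glow is generally broad in spectrum and follows cell walls, whereas the bacteria are distinct rods a micrometre or two long. With confocal sectioning and mock-inoculated clusters for comparison, the two should be separable. The bacterial promoter also means that fluorescence marks the bacteria from the outset, with no wait for gene transfer.

Growth could be more misleading. With a doubling time of a few hours, one attached cell can become a microcolony within two days, so a final image would confuse good places to multiply with good places to stick. But clusters will be imaged at intervals throughout. The earliest images will record settlement before much division has occurred, and later ones will show what became of that pattern. The same timing answers my concern about four-month-old tissue browning during co-cultivation, since any injury that takes a day or two to develop cannot alter a map already recorded.

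Could the inoculum simply blanket everything? An optical density of 0.5 is a few hundred million cells per millilitre, so a residual film ten micrometres thick would leave a few thousand per square millimetre. At roughly two square micrometres each, they would cover about one percent of the surface. Rinsing removes loose cells, and barely damp paper limits the free water in which they could redistribute, so preferred sites should stand out. Acetosyringone at 200 µM and 24 °C are ordinary induction conditions.

I am fairly confident that none of these threatens the map. Go ahead as planned, with the 30-minute immersion, two days of dark co-cultivation, and rinsed clusters imaged throughout alongside the mocks in three independent runs.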